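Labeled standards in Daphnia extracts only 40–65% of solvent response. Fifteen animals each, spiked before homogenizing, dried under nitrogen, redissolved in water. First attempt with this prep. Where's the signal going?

My best bet is ion suppression, followed by losses during extraction or redissolving. To separate them, spike matched extracts before homogenizing, before drying and after redissolving, in triplicate, and compare with solvent standards.

If the final spike reads low, it's suppression. Rinse animals briefly in pure water, blot off the salty medium, and dilute extracts two- to fivefold.

A gap between the last two spikes means drying or redissolving losses. Water recovers hydrophobic compounds poorly, so stop at just dry, below 35 °C, dissolve in methanol, and dilute to 10 to 20% for reversed-phase. A gap between the first two calls for re-extracting the pellet.

If the response stays consistent, within about 15% CV, and your peaks are strong, 40 to 65% is workable, because matching labeled standards correct for it.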